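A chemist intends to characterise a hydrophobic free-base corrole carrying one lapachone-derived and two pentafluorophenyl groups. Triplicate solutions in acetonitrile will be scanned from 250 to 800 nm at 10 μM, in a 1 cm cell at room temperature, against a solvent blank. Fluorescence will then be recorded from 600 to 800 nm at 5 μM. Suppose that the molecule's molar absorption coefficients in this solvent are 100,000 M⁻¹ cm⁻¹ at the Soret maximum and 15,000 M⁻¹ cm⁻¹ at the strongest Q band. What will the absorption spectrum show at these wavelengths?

Your nominal values follow from the Beer–Lambert law, provided the corrole reaches the cell and stays dissolved in the form those coefficients describe.

Starting with the solution, a hydrophobic compound could remain undissolved, stick to the vessel or aggregate. However, 10 μM is only roughly 10 mg per litre, and pentafluorophenyl corroles generally dissolve well enough in acetonitrile for that. Losing even a tenth would require appreciable precipitation or adsorption, which is unlikely from a fully dissolved stock in this solvent.

Once dissolved, it could change form. Electron-poor free-base corroles are fairly acidic and can partly deprotonate in polar solvents, shifting the Soret band and reshaping the Q bands. Your coefficients already apply to acetonitrile, though, so they include its ordinary effect, and a substantial departure would need something extra, such as basic contamination. Corroles can also oxidise in light and air, but the pentafluorophenyl groups stabilise the ring, and little should be lost from fresh solutions during a scan.

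Finally, at the detector, an absorbance of 1 leaves 10% of the light transmitted, comfortably within an ordinary instrument's linear range. Emitted fluorescence reaching the detector would have to be roughly 1% of the incident light to lower that reading by 0.04, and the small collection angle makes that unlikely.

You should therefore see an absorbance of about 1.0 at the Soret maximum (100,000 × 10⁻⁵ M × 1 cm) and about 0.15 at the strongest Q band. Expect the intense Soret band at roughly 410–440 nm and the Q bands at roughly 550–650 nm, with a height ratio near 6.7 to 1.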